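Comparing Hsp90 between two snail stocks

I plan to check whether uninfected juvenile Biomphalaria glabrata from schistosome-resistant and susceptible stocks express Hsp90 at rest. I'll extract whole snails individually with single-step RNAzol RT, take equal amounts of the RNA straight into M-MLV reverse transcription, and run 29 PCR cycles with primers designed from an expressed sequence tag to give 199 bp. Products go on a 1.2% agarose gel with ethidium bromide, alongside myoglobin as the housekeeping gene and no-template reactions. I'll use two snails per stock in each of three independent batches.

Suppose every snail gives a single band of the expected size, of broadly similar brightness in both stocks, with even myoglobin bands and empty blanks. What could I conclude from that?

Your blanks exclude contaminated reagents, but they would not reveal genomic DNA carried over with the RNA. Primers designed from an expressed sequence tag may sit within one exon and give the same 199 bp product from DNA, so it is worth comparing the two possible templates.

Suppose each PCR receives the equivalent of 50 ng of RNA. RNAzol RT removes most DNA, but even 1% carryover would give 0.5 ng, or roughly 500 copies of a genome weighing about 1 pg. The same RNA contains roughly a billion messenger molecules. Hsp90 is normally abundant without stress, and at 0.01 to 0.1% of messages it would supply roughly 100,000 to a million copies. Even allowing for inefficient reverse transcription, cDNA should outnumber genomic copies by tens to a thousandfold. DNA alone might give a faint band, but it is unlikely to explain clear bands in every snail. A reaction without reverse transcriptase would confirm that cheaply.

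The other consideration is saturation. Twenty-nine cycles at about 90% efficiency amplify roughly a hundred millionfold, so 100,000 templates would in principle give about ten trillion products. A typical 10 pmol of each primer is only six trillion molecules, and amplification slows well before that is used up. Your Hsp90 reactions are therefore probably at or near plateau, as myoglobin may be. That does no harm to detection, but severalfold differences in starting amount could look alike.

You could reasonably conclude that uninfected juveniles of both stocks express Hsp90 transcript at rest, which answers the question you set. Resistance is therefore not a matter of this transcript being present in one stock and absent from the other in whole resting snails. Similar brightness does not establish equal expression, so if you also want to compare levels, use qPCR or a cycle series that catches the exponential phase.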